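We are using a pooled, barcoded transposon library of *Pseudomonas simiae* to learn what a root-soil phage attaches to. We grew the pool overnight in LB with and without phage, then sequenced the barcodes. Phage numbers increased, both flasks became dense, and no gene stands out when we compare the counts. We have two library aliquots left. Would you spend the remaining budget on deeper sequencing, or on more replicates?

I would buy neither yet. Receptor insertions gain ground only when their neighbours die, and your cells may display too little receptor in LB. Grow the parent with and without phage, at an MOI of 1, in LB and acetate minimal medium for 24 hours. Choose conditions giving visible clearing and a low ratio of infected to control curve area. Preculture and challenge the library there, with a matching phage-free pool, and validate hits there too. This switch has had mixed success between labs, so verify clearing before thawing an aliquot.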